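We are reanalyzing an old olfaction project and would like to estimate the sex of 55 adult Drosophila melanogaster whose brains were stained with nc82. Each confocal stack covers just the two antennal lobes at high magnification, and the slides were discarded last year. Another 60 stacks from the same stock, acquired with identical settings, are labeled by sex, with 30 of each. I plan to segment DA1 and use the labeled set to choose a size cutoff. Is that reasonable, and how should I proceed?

Yes, go ahead with DA1. Relying on glomeruli wastes evidence when a stack includes the protocerebrum, where the male-enlarged arch, ring and lateral junction allow nearly perfect sexing by eye. Your images contain only the antennal lobes, so glomerular size is the right evidence to use.

1. Have a colleague code and shuffle all the files, so that knowing a fly's sex cannot influence your outlines.
2. Check that each antennal lobe is complete and evenly stained. Exclude lobes in which the DA1 border cannot be followed, applying the same rule to both sets.
3. Outline DA1 and the whole lobe through successive slices. Calculate each volume by summing the outlined areas and multiplying by the slice spacing.
4. Divide DA1 volume by lobe volume to reduce the effect of overall size and shrinkage. Average the two sides where both are usable, so that each fly contributes one value.
5. Decode the labeled set and plot the values by sex. Males should have the larger mean. If the distributions are roughly normal with similar spread, and either sex is equally likely among the unknowns, place the cutoff midway between the means.
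6. Calculate d, the difference between the means divided by the pooled standard deviation. Ideal accuracy is Φ(d/2), where Φ is the standard normal cumulative distribution. A separation of two standard deviations, for example, gives about 84%.
7. Check that estimate by leaving out each labeled fly in turn, recalculating the cutoff, and classifying the omitted fly.
8. Apply the final cutoff to the 55 unknowns, calling those above it male and flagging values near it as uncertain.

Expect some overlap, and report the cross-validated accuracy alongside the assignments. Do not use these inferred labels to test for a sex difference in DA1 itself, since that measurement produced them.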